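An effect can vanish because the comparison group is quietly being treated as well. Researchers inducing feelings of unreality often give controls a nature film. But solitary viewing in a dim room also brings on those feelings, possibly through passive immersion, and the contrast narrows.

Microbiologists asking whether a protein slows growth use bacteria with an empty plasmid. Add the inducer at the very start, and those bacteria can slow too, for reasons still unknown. The cases share a pattern, in which the control reproduces the response under test.

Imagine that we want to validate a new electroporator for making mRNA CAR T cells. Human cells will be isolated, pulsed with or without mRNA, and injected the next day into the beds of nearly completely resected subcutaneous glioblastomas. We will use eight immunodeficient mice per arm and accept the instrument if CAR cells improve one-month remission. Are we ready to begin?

Like the film and the empty plasmid, our mock cells may supply the very response we are scoring. Notice that the schedule leaves them unexpanded. Such cells can clear roughly 80–100% of these remnants without any CAR, perhaps because they recognize foreign tissue. We could fail a perfectly good instrument.

So rewrite the acceptance criterion around tumor burden during days 2–8. Take a postoperative image, repeat every two days, and compare changes in log bioluminescence with same-donor mock cells. Consider growing the cells for five days to reduce background cures. Pilot the donor before fixing the window, particularly if we depart from two doses of expanded cells, the regimen that supports it.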